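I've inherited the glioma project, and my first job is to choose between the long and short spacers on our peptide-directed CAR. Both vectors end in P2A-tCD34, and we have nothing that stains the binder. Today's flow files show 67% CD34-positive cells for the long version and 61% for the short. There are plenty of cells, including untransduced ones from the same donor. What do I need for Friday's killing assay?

I could just match the percentages, but they only tell me that CD34 accumulated. One version could contain almost no CAR, and I'd blame its poor killing on spacer reach. Nobody knows how often that happens, so I'll check first.

I'll run a reducing western on all three cultures with an antibody to cytoplasmic CD3ζ, looking for an extra band above the native 16 kDa chain. Only if CAR/GAPDH, divided by the CD34-positive fraction, is comparable will I normalize. A missing band means sequencing that plasmid and retesting without P2A-tCD34.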